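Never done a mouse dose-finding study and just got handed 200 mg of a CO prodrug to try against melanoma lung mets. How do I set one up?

Run a small tolerability and exposure pilot, then test three doses against vehicle and the spent, CO-free carrier in tumor-bearing mice. First ask the chemist about solubility, route, release half-life and any previous animal doses, and get the work onto your animal protocol.

Budget the compound early. A 20 g mouse at 10 mg/kg needs 0.2 mg per dose. Without prior data, 3, 10 and 30 mg/kg is a reasonable starting range.

- For the pilot, use three healthy mice per level plus vehicle, starting low and escalating only once each level is tolerated. Dose daily for five days at up to 10 mL/kg, which takes about 15 mg in total.
- Measure carboxyhemoglobin by co-oximetry at baseline and around 15, 60 and 240 minutes, spreading bleeds across mice and days to stay within volume limits. Step down for peaks above roughly 10 to 15%, weight loss over 10%, or lethargy.
- For efficacy, the usual model is 200,000 B16-F10 cells in 100 µL PBS injected into the tail vein of C57BL/6 mice. Randomize eight per group and dose daily from day 1 for two weeks. Those three doses need about 120 mg, allowing for waste. Start around day 5 instead if your question concerns established metastases.
- Collect lungs around day 15, or sooner at humane endpoints, fix them in Fekete's solution, and count surface nodules blind. Use tumor area on H&E if the nodules merge.

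Choose the lowest well-tolerated dose that gives close to the best reduction. Don't require a rise in carboxyhemoglobin or lung CO. With a slow-releasing prodrug, an effective dose may barely move the first, and the lung's own CO can hide a small addition to the second. If nothing works and carboxyhemoglobin barely rose, revisit the formulation or route before escalating. Ask the chemist for the spent carrier and match it to your doses on a molar basis, as you'll need that control to credit any effect to CO.

Make solutions fresh, since many of these prodrugs start releasing in water. Above all, practice the tail vein injections and confirm tumor take in a few mice first, because uneven injections can easily swamp a drug effect.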